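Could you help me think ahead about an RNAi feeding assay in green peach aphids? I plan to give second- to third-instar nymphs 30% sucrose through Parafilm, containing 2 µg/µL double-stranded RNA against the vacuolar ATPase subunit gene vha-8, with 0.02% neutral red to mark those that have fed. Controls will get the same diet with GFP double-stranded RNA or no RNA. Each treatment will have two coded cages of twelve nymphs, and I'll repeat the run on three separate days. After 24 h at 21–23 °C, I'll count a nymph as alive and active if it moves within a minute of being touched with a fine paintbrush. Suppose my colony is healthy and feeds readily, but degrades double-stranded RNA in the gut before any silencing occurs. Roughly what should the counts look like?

Let's start with what reaches the cells. If the gut destroys the RNA before silencing begins, vha-8 expression stays normal, and both RNA diets amount to sucrose with some nucleic acid fragments. We then need only ask whether anything else would immobilise the nymphs.

Sucrose alone is nutritionally incomplete, but healthy nymphs that feed readily should tolerate it for 24 hours at 21–23 °C. Neutral red at 0.02% is a mild exposure shared by every group. We might also wonder about nonspecific effects of 2 µg/µL RNA, which the GFP group would reveal. Each extra casualty in a cage costs about eight percentage points, so these stresses would have to disable several nymphs per cage to change the picture. That is unlikely in one day, especially when any movement after a touch counts as active.

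We should therefore expect similarly high counts in all three treatments, roughly 11 or 12 active nymphs per cage, or about 65–72 of the 72 per treatment, with occasional handling losses. Most should show red dye internally, and there should be no consistent vha-8 deficit. Those counts would fit degradation, although establishing it as the cause would require checking RNA integrity after exposure to gut extract, alongside vha-8 transcript levels.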